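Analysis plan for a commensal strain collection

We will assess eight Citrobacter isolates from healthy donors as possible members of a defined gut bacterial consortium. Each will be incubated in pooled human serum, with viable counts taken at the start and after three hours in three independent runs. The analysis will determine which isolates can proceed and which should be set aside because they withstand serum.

Each isolate will be analyzed after growth in LB and in M9 with 0.5% glucose and 1 mM thiamine, both shaken for 24 hours at 37 °C. LB alone can give false reassurance: E. coli Nissle 1917 is killed by serum after LB, but grows in it after M9 glucose and resists it as uncultured cells from mono-colonized mouse feces. The effect varies by strain and remains to be established in Citrobacter, so this pairing is our starting point, and we will verify that every isolate grows in M9.

PBS-washed cells at 2 × 10⁷ cells/mL will be mixed with serum, 25 µL to 75 µL, and held static at 37 °C. The outcome will be log₁₀(final count ÷ initial count), with positive values indicating multiplication. Results will not be pooled across media.

Killing will be accepted only from runs in which Nissle dies after LB and multiplies after M9. Otherwise, we will check serum activity, inoculum and medium and repeat the run. Isolates that survive after either medium will be set aside as potentially serum resistant.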